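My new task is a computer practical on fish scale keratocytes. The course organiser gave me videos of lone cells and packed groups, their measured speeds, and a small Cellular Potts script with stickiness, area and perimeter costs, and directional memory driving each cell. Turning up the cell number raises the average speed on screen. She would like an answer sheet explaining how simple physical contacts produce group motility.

A quick answer sheet would credit teamwork for what could be cells disintegrating and filtering through each other. The script charges for area and outline, but neither cost forbids detached pixels. Neighbours may therefore fail to act as obstacles, and restoring that obstruction can turn acceleration into slowing.

I'll colour by cell identity and watch a packed run. Then I'll label connected regions within each identity, merging across wrapped edges, to see how the frequency of breakage changes with cell number.

Above all, I need a second sweep that differs only in prohibiting disconnection. That prohibition can hinder ordinary crawling, so I'll check lone cells against the videos and retune where needed. Students will move the propulsion and stickiness sliders, and no safe range is established, so I'll test across those too. I'll also see whether headings last longer in groups, since extra speed alone is a warning sign.

An effect that dies with the breakage goes on the sheet as a simulation artefact. One that persists earns an exercise in disabling each rule to discover its source.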